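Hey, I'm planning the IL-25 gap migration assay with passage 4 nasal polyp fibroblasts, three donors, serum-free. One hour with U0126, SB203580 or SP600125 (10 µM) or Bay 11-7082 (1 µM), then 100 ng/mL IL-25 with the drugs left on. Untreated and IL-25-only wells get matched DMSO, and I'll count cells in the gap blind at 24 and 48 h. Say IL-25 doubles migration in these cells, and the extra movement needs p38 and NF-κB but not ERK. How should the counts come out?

If I imagine these counts misleading me despite good DMSO controls, the likeliest culprit is something the drugs do regardless of IL-25. Dead fibroblasts don't enter a gap, so toxicity over 48 serum-free hours could pass for pathway blockade. To mimic complete blockade, though, it would have to remove or disable about half the cells. SB203580, U0126 and SP600125 at 10 µM are ordinary doses that fibroblasts generally tolerate. Bay 11-7082 is a reactive electrophile, but its toxicity is mainly a concern at several micromolar and above. At 1 µM, I think loss on that scale is unlikely, and it would show as rounding and thinning in the monolayer beside the gap.

I also wonder whether the drugs could slow basal movement, which DMSO can't reveal. ERK and JNK both contribute to ordinary motility, so U0126 might lower counts somewhat without touching the IL-25 response. It would need to remove nearly all the basal contribution to look like full blockade, and a modest dip seems likelier. Inhibitor-only wells would let me compare the IL-25 increment under each drug.

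Could division fill the gap instead? In confluent, serum-free primary fibroblasts, I'd expect too little to produce a twofold difference, especially by 24 hours.

So I expect the straightforward pattern. Setting untreated wells to 100 at each time, IL-25 alone should give about 200. SB203580 and Bay 11-7082 should each bring that back towards baseline, roughly 100–130 if inhibition is effective, while U0126 should stay near 200 or slightly below. Your premise doesn't specify JNK, so SP600125 should stay high if JNK is dispensable and fall if it is needed. Absolute counts should rise from 24 to 48 hours, with the same ordering across donors, although the fold difference may narrow as the gap fills.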